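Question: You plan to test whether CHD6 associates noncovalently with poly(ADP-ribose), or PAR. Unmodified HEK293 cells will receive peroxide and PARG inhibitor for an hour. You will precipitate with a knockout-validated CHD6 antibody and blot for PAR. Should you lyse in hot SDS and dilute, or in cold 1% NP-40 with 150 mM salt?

Model answer: Antibody specificity is already covered by the knockout validation. A subtler issue is that the bait influences production of its ligand, so raising its level can starve the assay. Overexpressed CHD6 suppresses peroxide-induced PAR despite PARG inhibition, making capture on biotin-PAR beads the better test.

That problem requires excess CHD6. These cells are unmodified and retain their normal PAR response, so ordinary co-immunoprecipitation is appropriate.

Choose cold NP-40, since hot SDS would disrupt the noncovalent association being sought. Add protease, PARP and PARG inhibitors, sonicate briefly and clarify. Precipitate alongside control IgG, then blot inputs and eluates for CHD6 and PAR.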